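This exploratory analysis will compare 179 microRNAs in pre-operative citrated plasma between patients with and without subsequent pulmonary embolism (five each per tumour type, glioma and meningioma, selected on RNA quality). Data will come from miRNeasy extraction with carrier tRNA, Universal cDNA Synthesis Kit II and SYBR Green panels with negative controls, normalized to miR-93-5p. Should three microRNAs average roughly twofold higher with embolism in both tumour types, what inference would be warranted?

Differences in RNA recovery, reverse transcription or plate performance mostly shift a sample's microRNAs together, so normalization to miR-93-5p largely removes them. They are unlikely to raise just three targets in both tumour types.

Sample size sets the real limit. With five patients per group and an assumed standard deviation of 1 to 1.5 cycles, roughly one to four of 179 microRNAs could appear twofold higher in both comparisons by chance. We will therefore report confidence intervals and false discovery rates. The three would be exploratory candidates for association with subsequent embolism, worth testing in independent patients, with no claim yet of predictive value.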